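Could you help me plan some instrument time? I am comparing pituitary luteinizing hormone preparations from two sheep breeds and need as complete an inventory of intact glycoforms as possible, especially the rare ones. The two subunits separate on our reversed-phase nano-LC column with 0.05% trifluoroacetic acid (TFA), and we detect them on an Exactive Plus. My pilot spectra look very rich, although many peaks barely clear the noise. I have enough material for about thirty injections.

Some of that richness is probably TFA bound to your subunits, which spreads each glycoform over several masses. Your most useful change is All Ion Fragmentation (AIF) at minimum energy. In-source collision-induced dissociation sounds like the natural cure, but on your instrument it can achieve nothing even at 100 V. AIF acts in the collision cell, and the two settings are not comparable numbers.

1. Select an abundant, a middling and a faint glycoform as references. For each, add up the three tallest isotope peaks in each of the three strongest charge states.

2. Do the same for satellites lying n × 113.993/z higher, where z is the charge and n runs from 1 to 3. Record unadducted intensity and the adducted-to-unadducted ratio for three injections per condition.

3. Turn on AIF at 10 eV. Expect adducts to fall by roughly an order of magnitude and signal to rise severalfold. If your separation depends on TFA, this may be enough.

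4. If you can tolerate earlier elution and some subunit overlap, keep AIF on and replace all the TFA with 0.05% difluoroacetic acid (DFA). Adducts should become barely detectable. Look for them at n × 96.002/z, and reselect charge states for every condition, since DFA raises them by about one. Skip half-strength TFA and blends, which still form adducts. Using 0.1% DFA can recover separation, but may cost you the rare glycoforms.

5. Adopt the condition giving the most glycoforms with clean, non-overlapping isotope patterns above one fixed threshold, such as 10,000, in all three injections.

6. Compare AIF on and off for increased sialic acid loss at 291.095 Da. A stable charge distribution alone does not prove that the glycans survived.

This advice rests on limited evidence, and in-source activation does work on some setups, so spend two injections testing it on and off. Report your final glycan compositions as proposals, since you have only intact masses.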